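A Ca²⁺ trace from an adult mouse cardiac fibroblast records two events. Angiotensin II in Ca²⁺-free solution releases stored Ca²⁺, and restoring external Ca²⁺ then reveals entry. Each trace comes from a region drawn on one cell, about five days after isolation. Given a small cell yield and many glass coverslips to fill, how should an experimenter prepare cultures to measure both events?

Most people would scatter the cells for easy outlining. But each trace reflects the cell's history: sparse cultures turn myofibroblast-like, with weaker release and sometimes undetectable entry. Limited evidence favors exceeding roughly 300 cells/mm², which a density series can check.

N cells attaching beneath a drop of diameter d have density 4N/(πd²). For 10,000 cells, exceeding 300 requires d below about 6.5 mm. Therefore, seed 10,000 pre-plated cells in 10 µL on dry glass, within a 6 mm spot. Incubate humidified for one to two hours, add medium, and later image the center.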